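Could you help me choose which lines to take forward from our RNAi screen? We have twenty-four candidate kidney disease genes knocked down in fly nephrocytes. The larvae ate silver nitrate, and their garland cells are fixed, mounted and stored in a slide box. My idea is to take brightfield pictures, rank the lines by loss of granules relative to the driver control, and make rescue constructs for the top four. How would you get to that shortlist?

A ranking from untreated slides could pick false hits, because silver inclusions can be so faintly yellow that loaded cells look empty. Develop them before scoring. Locate each cluster in brightfield, give it a timed 10 seconds of mercury light through the DAPI cube, then photograph in brightfield. This browns the inclusions permanently. Dose every line and control identically, including clusters that look blank. Check the time on a spare control, lengthening it if granules are still darkening. Then shortlist by loss of visible granules, since darkness is not a proven measure of silver content.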